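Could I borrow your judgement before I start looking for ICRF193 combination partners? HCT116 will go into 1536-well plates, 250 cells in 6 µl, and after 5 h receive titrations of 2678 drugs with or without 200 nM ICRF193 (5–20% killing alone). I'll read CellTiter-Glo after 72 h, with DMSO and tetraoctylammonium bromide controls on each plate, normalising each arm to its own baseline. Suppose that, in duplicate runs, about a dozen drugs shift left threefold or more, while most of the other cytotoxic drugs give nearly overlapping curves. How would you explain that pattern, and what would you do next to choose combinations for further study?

I first ask what CellTiter-Glo was built for: ordinary cultured cells, in numbers where ATP tracks cell count. HCT116 suits that well. Starting from 250 cells, I'd expect roughly two to three thousand after 72 hours, which is plausible in 6 µl if evaporation is controlled. But the assay also assumes similar ATP per cell, and topoisomerase II inhibition can produce enlarged, arrested or polyploid cells. Could that manufacture shifts? A uniform size change cancels when each arm has its own baseline. A drug-specific change could distort individual curves, but enlargement would usually hide lost cells, making it an unlikely source of a dozen threefold sensitisations.

Next I wonder whether ICRF193 simply makes cells fragile. Independent killing of 5–20% would normalise away, while general sensitisation should move many cytotoxic curves. Most overlap, so neither explains much. That overlap, repeated across runs, also argues against a systematic dispensing difference between arms.

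I would therefore read the pattern as selective potentiation by partial topoisomerase II inhibition. My first guesses would be drugs affecting DNA topology, damage responses or mitosis, although the screen cannot establish mechanism. I'd group the hits by target and favour complete curves, large shifts and activity at achievable concentrations. Then I'd retest fresh compound in dose matrices spanning 200 nM ICRF193, score them against Bliss and Loewe expectations, and confirm the best by cell counts or colony formation. Combinations that also work in another cancer line while relatively sparing non-transformed cells would go forward.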